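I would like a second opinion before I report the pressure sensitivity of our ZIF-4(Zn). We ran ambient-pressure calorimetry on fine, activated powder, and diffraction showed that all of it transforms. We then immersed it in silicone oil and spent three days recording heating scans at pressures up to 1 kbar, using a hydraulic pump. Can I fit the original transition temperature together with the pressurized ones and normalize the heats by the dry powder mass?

Each scan records the heat absorbed as the framework expands against the surrounding fluid. When that fluid is a gas that enters the pores, hours of exposure can lastingly move the transition and deactivate much of the powder, making the original scan an invalid reference.

Your medium is silicone oil, which stays outside the pores, and ZIF-4 reportedly remains reversible in it to about 4 kbar. Go ahead as planned. Fit the heating transition temperatures against pressure, including the ambient point, and divide each baseline-corrected peak integral by the dry powder mass.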